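A clinician would assume that ticking "previous fracture" in Canada's FRAX risk calculator covers a patient's old breaks. Yet that box lumps mild histories with spinal or repeated fractures, so the extra danger in those patients is understated.

Plant geneticists have similar trouble. A virus resistance gene can greatly reduce yellowing while leaves go on curling, and a combined disease score, dominated by curling, makes protection look feeble. In both, something strong in one part fades in the aggregate.

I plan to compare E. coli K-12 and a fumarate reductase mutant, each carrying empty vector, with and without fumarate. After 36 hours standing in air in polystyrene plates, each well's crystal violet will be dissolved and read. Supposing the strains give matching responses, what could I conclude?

I could conclude little, because my reading also aggregates. The bottom film resembles yellowing or the high-risk patients, while the surface ring resembles curling or the milder histories. In Shewanella, anaerobic respiration can build biofilm chiefly on the bottom, and empty vector can swell the ring enough to mask a doubling. If E. coli does likewise, which I don't know, I'd overlook a real role for the enzyme.

FRAX has correction factors, but I have none. So I'll include both strains plasmid-free, with and without fumarate, and grade ring and bottom separately from side and underside photographs before dissolving. A negative result needs matching bottom responses too.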